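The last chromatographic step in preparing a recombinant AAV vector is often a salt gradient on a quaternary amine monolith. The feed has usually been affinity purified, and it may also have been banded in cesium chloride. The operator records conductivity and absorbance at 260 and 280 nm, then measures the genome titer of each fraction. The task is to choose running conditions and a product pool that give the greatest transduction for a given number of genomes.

The chromatogram arises from differences in how particle surfaces bind the column. Some full capsids have externalized the negatively charged VP1-unique region (VP1u), which changes their surface without changing their genome or density. They consequently survive CsCl purification, and they appear to transduce less well.

Whether the column distinguishes them depends on magnesium. With 10 mM MgCl₂, these AAV8 particles form a distinct late peak. Without it, they lie largely beneath the main peak, and tail trimming leaves many behind. Although 2 mM can suffice for AAV9 on a high-resolution monolith, it cannot be assumed adequate for AAV8, which is handled as follows.

1. Prepare buffer A from 20 mM Tris-HCl (pH 9.0), 10 mM MgCl₂, 1% sucrose and 0.001% poloxamer 188. For buffer B, also include 1 M NaCl.
2. Lower the feed's conductivity by diluting it in A without magnesium. Use complete A for equilibration and washing.
3. Raise NaCl linearly to about 250 mM, then strip. Empty capsids emerge first, followed by the main full population and the late peak.
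4. If resolution is poor, or the serotype or column changes, scout 2, 5 and 10 mM magnesium at small scale.
5. Reject the late peak by its position. Its mixed empty and full content makes A260/A280 an insufficient guide.
6. Neutralize without delay, since days in alkali increase the retention of normal capsids.

Verify that reinjected fractions keep their elution conductivities. Confirm exposure on intact particles with a VP1u-specific antibody, including a positive control heated for 15 minutes at 60°C. Late particles are only slightly more deamidated, so retention alone does not diagnose deamidation.

Discarding a genome fraction f of relative potency r improves potency by 1/[1 − f(1 − r)], ordinarily about a fifth at most. The potency evidence is marginal and confined to AAV8, and either exposure or deamidation could be responsible. Test the fractions in the intended cells at several equal genome doses.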